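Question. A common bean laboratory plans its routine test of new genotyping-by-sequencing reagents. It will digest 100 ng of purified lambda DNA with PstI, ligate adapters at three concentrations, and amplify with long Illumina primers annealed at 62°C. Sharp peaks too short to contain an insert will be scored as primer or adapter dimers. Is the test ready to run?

Model answer. Scoring by length overestimates a product whenever something else in the tube runs with it. The plan resembles such a case: PstI libraries from total bean DNA can contain a 90 bp product that looks like primer dimer but probably arises from partial primer matches to mitochondrial DNA.

For that confusion to occur, the mitochondrial template must be present. These reactions contain purified lambda DNA, which includes no organelle genome and does not give that product. There is thus nothing for a detergent wash to deplete, and no reason for hotter annealing. Run the test as written, and choose the adapter concentration giving a good library with the least dimer.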